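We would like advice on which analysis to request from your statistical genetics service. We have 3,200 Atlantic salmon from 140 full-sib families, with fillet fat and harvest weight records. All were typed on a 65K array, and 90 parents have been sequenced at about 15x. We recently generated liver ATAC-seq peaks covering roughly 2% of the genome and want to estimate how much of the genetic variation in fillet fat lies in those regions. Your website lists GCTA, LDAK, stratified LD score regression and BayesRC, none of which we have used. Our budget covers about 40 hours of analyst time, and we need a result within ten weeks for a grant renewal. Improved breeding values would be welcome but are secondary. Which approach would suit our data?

We recommend partitioned GREML in GCTA, using genotypes imputed to sequence. It directly estimates the share of genetic variance associated with your peaks, gives a standard error and accommodates family data. LDAK is a useful check using different assumptions about linkage disequilibrium (LD) and allele frequency. Stratified LD score regression needs far larger samples of mostly unrelated individuals, while BayesRC is better saved for later fine mapping or prediction because tuning it could consume your budget.

Imputation comes first, as only around 1,300 array markers would fall in the peaks by chance. Your 90 parents should make a useful reference, although accuracy will be lower in families whose parents were not sequenced. Ask for validation by masking some sequenced parents down to array density, a minor allele frequency cutoff of about 1%, and careful filtering of the salmon genome's duplicated regions.

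The model should fit separate relationship matrices for variants inside and outside peaks, plus sex, cage or batch, and a family effect for shared early rearing. Request fillet fat with and without harvest weight as a covariate, to distinguish fat deposition from growth. Enrichment is the peaks' share of variance divided by their share of variants, and should be compared with about 100 random region sets matched for size, gene proximity and allele frequency.

Expect a wide confidence interval, because relatives share long chromosome segments and the two components will be hard to separate. A short simulation on your genotypes will show what enrichment is detectable. If precision or imputation is poor, you can still report heritability, an exploratory estimate from array markers near peaks, and a power calculation supporting the renewal.

Allow roughly 16 hours for quality control and imputation, 16 for models, simulation and controls, and 8 for reporting and GBLUP breeding values. Ten weeks is realistic provided the sequence variants are already called. Please send the pedigree and rearing records, and confirm that the array, sequence and peaks use the same assembly.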